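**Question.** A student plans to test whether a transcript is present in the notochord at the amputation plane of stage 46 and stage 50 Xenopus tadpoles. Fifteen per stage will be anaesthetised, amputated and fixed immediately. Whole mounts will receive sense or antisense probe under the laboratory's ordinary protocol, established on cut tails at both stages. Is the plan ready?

**Model answer.** Reagents must reach an internal tissue, and enclosed targets are easily missed. Bacterial DNA in sputum, for instance, escapes a removal column, probably by staying inside unbroken cells.

Such a failure needs the enclosure to be closed. In tails left to heal for a day, epithelium caps the notochord, and detection can require prolonged digestion, washing and colour development. These tails have no time to heal, and the region being scored is the opening itself.

The plan is ready. Freshly cut notochords stain readily, so the student should use the ordinary digestion, washes and development time, comparing antisense with sense at each stage.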